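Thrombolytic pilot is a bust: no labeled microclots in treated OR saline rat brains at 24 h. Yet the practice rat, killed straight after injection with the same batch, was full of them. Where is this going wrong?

Your 24 h endpoint is very likely too late. Rats can clear small fibrin clots on their own within a day, leaving nothing for the drug to improve on. The practice rat shows that the batch, injection and imaging can work, so the drug is still untested.

- Run untreated rats at about 5 minutes and 1, 2, 4 and 6 h, two or three per time. Choose a point where half or more of the clots remain. That may be within the first couple of hours, but the rate is uncertain and needs measuring with your preparation.
- Give drug or saline soon after embolization, say at 15 minutes, and keep harvests within five minutes of schedule. If it's alteplase, 10 mg/kg is the conventional rat dose, with 10% as a bolus and the rest over 30 minutes. Include a lower dose, such as 0.9 mg/kg.
- Co-inject a low, known number of similarly sized microspheres in another color. Beads without clots support clearance, while the absence of both means failed delivery. Estimate the fraction remaining as clots per bead divided by that ratio at 5 minutes. Measure clot size too, since fragmentation can inflate counts.

If the practice brain was processed differently, or its clots were fresher, match those conditions in the 5 minute group to exclude label loss or batch decay.

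Should clearance prove too fast to work with, try larger or more heavily cross-linked clots. Keep the pilot brains, too, since IgG and Iba1 staining may reveal differences in injury after the clots have gone.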